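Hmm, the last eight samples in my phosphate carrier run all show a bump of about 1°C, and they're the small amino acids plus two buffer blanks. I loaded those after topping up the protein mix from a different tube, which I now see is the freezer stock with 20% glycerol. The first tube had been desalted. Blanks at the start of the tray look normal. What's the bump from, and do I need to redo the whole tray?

The bump is almost certainly from the glycerol in the freezer stock, which commonly raises melting temperatures. Your two late blanks moved by the same amount with no amino acid present, so the shift follows the protein mix. Other differences in the undesalted stock, such as salt or detergent, could contribute, but the fix is the same.

You don't need to redo the whole tray. Everything loaded before the top-up stands against the early blanks. The last eight can be compared with their own two blanks, and on that basis the small amino acids show no shift. I'd still repeat those eight if they're going into a figure:

1. Desalt some freezer stock into the same assay buffer as the first tube, including any detergent and lipid, and match the protein concentration.
2. Rerun the amino acids with three blanks and a positive control, such as phosphate at a concentration that has shifted this carrier before. The control shows that the fresh aliquot responds normally and links the two runs.
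3. If you want to confirm the cause, add a blank containing desalted protein plus glycerol at the level you carried over. For example, if the stock made up a quarter of the final sample volume, use 5%.

You should see the amino acids and plain blanks return to baseline while the glycerol blank stays up. If the plain blanks stay high too, suspect a difference between the protein aliquots, or position on the tray, and swap the loading order to separate the two. Either way, calculate shifts against blanks from the same mix.

Check whether the freezer buffer contains phosphate, since carrying over substrate could both raise the baseline and mask a small response. Next time, make one mix with 15 to 20% extra and spread blanks across the start, middle and end. Having blanks at the end is what saved you from a set of false hits here.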